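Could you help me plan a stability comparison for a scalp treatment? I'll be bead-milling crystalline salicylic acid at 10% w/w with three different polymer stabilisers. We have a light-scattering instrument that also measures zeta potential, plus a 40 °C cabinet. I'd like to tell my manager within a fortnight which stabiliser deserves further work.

Most people would pick whichever stabiliser keeps the measured size steadiest. With azelaic acid in hypromellose–chitosan, however, good readings conceal micron-sized needles, especially after fine milling or warm storage. Whether salicylic acid does this in your polymers is an open question, so look.

View undiluted samples microscopically at 200× and 500×, freshly milled and after ten days sealed at ambient temperature and 40 °C. Drop batches showing needles over 2 µm, and try remaking them with gentler, cooled milling. Recommend the needle-free candidate with the least drift and easiest redispersion.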